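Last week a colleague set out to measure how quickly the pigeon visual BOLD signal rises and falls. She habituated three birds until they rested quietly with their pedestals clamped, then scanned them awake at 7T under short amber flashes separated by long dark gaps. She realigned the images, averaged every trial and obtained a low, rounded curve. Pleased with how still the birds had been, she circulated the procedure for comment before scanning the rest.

A sleeping pigeon can give images just as steady as an attentive one, and habituated birds readily drift off in darkness. Her average may therefore include many flashes delivered to closed eyes. How much signal that costs is unknown, and pruning those trials could leave too few.

The essential revision is to pair each flash with a sip. Once ethical approval covers it, she should withhold water overnight and give free access after the session. With the pedestal fixed and the lower jaw unobstructed, she should verify drinking from a beak-tip trough that has separate inflow and outflow pumps. Each 2 s flash then includes 1 s of access to about 0.2 ml, with no response demanded, and precedes 28 s of darkness. Five 30-trial runs are practical.

She will keep her steady images, since swallowing scarcely shifts a rigidly held skull. A piezoelectric sensor under the jaw, minus a nearby reference for scanner noise, will document drinking. Gaps in that record, especially alongside fading responses, call for a check on sleep or satiety.

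For acquisition, single-shot fast spin-echo copes with the air-filled skull (TR 2 s, effective TE about 42 ms). The moving eyes need saturation bands, followed by masking before realignment.

Because rewarded cues activate widespread areas, she should analyze the entopallium, selected from the first run only. Its signal in later runs is detrended, scaled to percent change from the 2 s before each flash, and averaged. The model is the flash boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], with g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Suitable starting values are α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, with pilot-based limits on the undershoot.

Tentatively, she can anticipate a peak near 1% at around 5 s and a half-height width of 4–6 s. She should label it light plus water. Separating the two takes light-only and water-only probes with eye monitoring, as regression cannot do it.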